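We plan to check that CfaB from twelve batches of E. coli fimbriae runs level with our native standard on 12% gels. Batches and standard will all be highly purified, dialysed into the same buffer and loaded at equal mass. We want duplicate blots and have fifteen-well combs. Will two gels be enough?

Best answer: Your lane count rests on judging identity by alignment, which can mislead when sample and reference contain different background material. Whole-cell lysate, for instance, slows CfaB enough to lift it above the identical purified protein. Anyone testing lysates needs room for a standard mixed into negative lysate, or risks failing good samples.

Your batches, though, are as clean as the standard and share its buffer and loading. Under those conditions identical denatured proteins migrate together, so the pure standard is the right reference.

Two gels will do. Put all twelve batches, one ladder and two lanes of standard on each, and compare positions directly.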